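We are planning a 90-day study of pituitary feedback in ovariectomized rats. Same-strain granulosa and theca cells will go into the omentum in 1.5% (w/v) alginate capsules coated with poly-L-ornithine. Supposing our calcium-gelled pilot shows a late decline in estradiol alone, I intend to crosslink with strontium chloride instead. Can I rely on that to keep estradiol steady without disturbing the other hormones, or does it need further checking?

Yes. In affected capsules of that design, strontium gelling holds estradiol steady for 90 days, with no apparent change in progesterone, FSH or LH. You do not need to settle the mechanism to use it.

You do need to work out the salt concentration and gelling time. The evidence is narrow, so run your first strontium batch beside otherwise identical calcium capsules. Keep the pilot too, because calcium gels sustain estradiol in some labs and not in others.

Measure estradiol and progesterone every week against empty-capsule and ovary-intact rats, and inspect recovered capsules for mineral. Your pituitary readouts cannot substitute for this, since FSH and LH stay suppressed even when estradiol falls from about day 40–60. Drifting progesterone, or a fall with both ions, would send you to cell loss, oxygen supply and luteinization.

My yes does not extend to safety, bone or uterine effects, or longer implantation. For your feedback study, retain calcium if the pilot holds, and go ahead with strontium if it shows the decline you describe.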